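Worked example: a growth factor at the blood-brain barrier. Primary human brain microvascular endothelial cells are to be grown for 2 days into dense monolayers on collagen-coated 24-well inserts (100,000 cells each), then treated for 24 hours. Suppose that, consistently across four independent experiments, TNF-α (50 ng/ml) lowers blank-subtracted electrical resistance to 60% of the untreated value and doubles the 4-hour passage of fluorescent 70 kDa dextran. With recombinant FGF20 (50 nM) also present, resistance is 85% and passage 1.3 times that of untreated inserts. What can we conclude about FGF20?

Resistance reflects ion leak and dextran passage reflects macromolecule leak, and both improve with FGF20. Could they merely be tracking cell number? At roughly 300,000 cells per cm², the inserts start fully covered, leaving little room for growth, and TNF-α alone usually loosens human endothelial junctions within a day without extensive killing. Substantial bare patches would also tend to collapse resistance and raise passage far more than twofold. Changed coverage is therefore an unlikely explanation.

The resistance loss shrinks from 40 to 15 percentage points, and the excess passage from 100% to 30%. FGF20 partly protects this endothelial barrier, preventing roughly two-thirds of the disruption caused by TNF-α.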